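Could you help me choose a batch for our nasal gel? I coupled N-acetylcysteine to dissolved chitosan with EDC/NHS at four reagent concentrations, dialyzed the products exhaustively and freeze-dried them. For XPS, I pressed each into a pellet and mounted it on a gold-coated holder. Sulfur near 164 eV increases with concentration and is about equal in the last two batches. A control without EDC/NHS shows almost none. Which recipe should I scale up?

Your sulfur rises as more N-acetylcysteine attaches to the chains, then flattens when extra reagent stops improving coupling. Such a rise can deceive when the reaction is performed on nanometer-thin chitosan on gold, where excess thiol apparently strips the film and binds the metal. You coupled in solution and removed free thiol before any gold was present, so take the trend at face value.

Scale up the lower of your two plateau concentrations, purify it identically, and measure free thiol with Ellman's assay as your usual batch check.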